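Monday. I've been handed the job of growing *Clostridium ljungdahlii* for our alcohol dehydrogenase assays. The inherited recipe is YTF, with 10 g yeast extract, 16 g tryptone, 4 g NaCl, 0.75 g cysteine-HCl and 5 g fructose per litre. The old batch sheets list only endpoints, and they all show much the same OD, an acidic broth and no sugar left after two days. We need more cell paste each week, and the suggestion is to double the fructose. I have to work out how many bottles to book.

I can't size anything from those endpoints yet, because I see no iron in that recipe. Without a supplement, this organism runs short in YTF and then ferments steadily while hardly growing. That would produce exactly these tidy sheets, and extra fructose would mostly lengthen the wait. Blaming the acid would be premature.

I'll inoculate bottles from one preculture, with and without 8 mg/L ammonium iron(II) sulfate hexahydrate (20 µM), and sample sugar and OD every few hours. A sugar-free bottle with washed cells will show growth on the broth alone. I want to see whether consumption flattens with fructose remaining, and whether iron keeps it accelerating until exhaustion.

I'd pencil in half the time and over half as much biomass again. The evidence for that is thin and comes from ventilated flasks, so my own sealed bottles will decide the booking.

If we then raise the sugar, I'll budget roughly 5 µmol total iron per gram of fructose and recheck the curve. Iron can also shift products towards ethanol, so every batch used to compare enzyme activities must get the same dose.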